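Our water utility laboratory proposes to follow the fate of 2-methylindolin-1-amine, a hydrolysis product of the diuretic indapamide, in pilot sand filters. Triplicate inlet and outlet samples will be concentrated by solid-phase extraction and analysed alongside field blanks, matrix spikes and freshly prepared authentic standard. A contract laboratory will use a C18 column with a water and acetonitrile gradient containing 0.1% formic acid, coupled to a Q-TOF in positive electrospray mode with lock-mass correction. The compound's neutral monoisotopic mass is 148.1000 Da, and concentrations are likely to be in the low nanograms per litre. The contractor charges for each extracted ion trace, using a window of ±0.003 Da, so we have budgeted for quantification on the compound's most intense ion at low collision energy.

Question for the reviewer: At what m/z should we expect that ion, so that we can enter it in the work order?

Adding a proton to C9H12N2 gives m/z 149.1073, but that assumes the molecule reaches the analyser unchanged. Despite its name, this compound is an electron-rich, 1,1-disubstituted hydrazine, and such compounds oxidise easily. A positive electrospray emitter acts as an anode, and at trace concentrations its current can be enough to oxidise much of a susceptible analyte.

Removing one electron would give the radical cation at 148.0995. In an acidic, aqueous eluent, I would expect oxidation to continue, with overall loss of two electrons and one proton, to the conjugated diazenium ion C9H11N2+ at 147.0917. Formic acid will offer some protection by protonating the compound, so 149.1073 remains a serious candidate. The weak bond between the nitrogens could also break in the source, giving 132.0808 by loss of ammonia. Low collision energy makes that fragment less likely to dominate, but does nothing to prevent oxidation in the spray.

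Mass error is a minor concern with lock-mass correction. These candidates, however, lie at least a whole mass unit apart, so a window of ±0.003 Da around one will miss the others entirely. Fresh standard rules out ageing in the bottle but cannot prevent a reaction during ionisation. Your matrix spikes would reveal a poor response, though only after you had paid for the wrong traces, and at low nanograms per litre a minor ion could easily fall below detection.

My provisional expectation is therefore m/z 147.0917. I am sure of the calculated masses but only tentatively favour this ion over the protonated molecule, because the balance depends on the emitter, flow rate and concentration. Make the entry conditional on one full spectrum of your dilute standard, run with the actual gradient and source settings, and substitute another ion if it proves stronger. Also require sample peaks to match that standard's retention time, since oxidation in the sand filter could produce the corresponding aminoindole, whose protonated ion has exactly the same mass.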